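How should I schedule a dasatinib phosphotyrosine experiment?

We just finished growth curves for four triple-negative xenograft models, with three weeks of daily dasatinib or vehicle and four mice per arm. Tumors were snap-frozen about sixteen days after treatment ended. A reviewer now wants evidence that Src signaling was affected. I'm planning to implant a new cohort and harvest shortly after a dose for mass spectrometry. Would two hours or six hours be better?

Before implanting anything, run the tumors you already have. You may have dismissed them because dasatinib clears so quickly, but single-dose kinetics are a poor guide to a tumor treated for weeks. Src family kinases and their substrates can remain less phosphorylated one to three weeks later, so I would expect a decrease at day sixteen.

1. Pull the records for tumor size, time since dosing and freezing delay, as ischemia distorts phosphotyrosine. Four tumors per arm is workable.
2. Tag the peptides isobarically, immunoprecipitate with phosphotyrosine antibodies, and follow with metal affinity enrichment.
3. Save the supernatant and use its channel medians to correct loading. Normalizing to the enriched peptides can flatten a widespread decrease.
4. Compute log2(treated intensity / mean vehicle intensity) per site, separately for each model. Test across models with Benjamini–Hochberg correction and verify the direction in each.
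5. See whether the kinases drop alongside tensin, annexin, protein kinase C delta, CDCP1 and delta-catenin. Submit the decreased phosphoproteins to kinase enrichment.
6. Check that other targets, including DDR1 and ephrin receptors, are down, and that an unrelated drug gives another pattern if you have such samples. Make sure size, protein abundance or immune content doesn't account for the result.

Include any model that regrew, because it can carry the same footprint. For that reason, don't tell the reviewer that suppression proves Src dependence. You can explore dependence through kinase enrichment on sites over 1.5-fold higher in one model's vehicle tumors than the cohort mean, though this isn't a validated predictor. Don't swap in RNA sequencing either, since phosphorylation can fall without any shared expression change.

There is little evidence on how the effect fades, so report the magnitude you actually see. Claiming continued direct inhibition would require tumor drug levels and timed collections.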